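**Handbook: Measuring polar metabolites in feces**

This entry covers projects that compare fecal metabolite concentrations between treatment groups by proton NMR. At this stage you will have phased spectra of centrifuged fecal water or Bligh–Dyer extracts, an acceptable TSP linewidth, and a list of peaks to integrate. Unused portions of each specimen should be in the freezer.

1. **Inspect 1–5 ppm on a magnified, equally scaled overlay.** Look for diverging baselines and test the valleys for group differences. Broad signal, probably macromolecular, can underlie perfectly sharp peaks. It adds its mean height times the window width to each integral, which normalization cannot undo. If baselines are flat and consistent, integrate normally.

2. **Otherwise, ultrafilter fecal water whenever possible.** This removes large molecules before they can contribute. Give 3 kDa units ten rinses, because they contain glycerol, then centrifuge samples for 30 minutes at 14,000 × g and 4 °C.

3. **If you cannot filter everything, filter matched aliquots from every group.** These show what the baseline should look like. Apply steps 4–7 to the unfiltered spectra.

4. **Subtract a moving minimum.** For search width W, set n = W/(Hz per point) and convert spectrum y to z(i) = y(i) − min[y(i−n), …, y(i+n)]. This follows humps that linear correction misses.

5. **Reset zero.** Check that the first sixteenth of z contains no signals, and subtract its mean throughout, because step 4 lifts the noise above zero.

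6. **Tune W against the filtrates.** Begin at 175 Hz and try values on either side, since species differ. Short searches shave peaks and long ones leave humps. Use one value for all groups.

7. **Mask water and requantify.** Correction enlarges the unusable area around water.

8. **Check the outcome.** Baselines should now coincide, and the change in integrals estimates the bias. Accept only differences that also appear at nearby widths and in filtrates, because others may reflect processing.

9. **Keep one preparation per comparison.** Bligh–Dyer extraction yields lower concentrations, and clogged filters may hold back metabolites. Subtraction repairs neither these losses nor protein-broadened TSP.

10. **Verify key compounds by standard addition.** The evidence is thin and supports consistent baselines more than accuracy. Fitted values usually drop, although sugars may rise.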